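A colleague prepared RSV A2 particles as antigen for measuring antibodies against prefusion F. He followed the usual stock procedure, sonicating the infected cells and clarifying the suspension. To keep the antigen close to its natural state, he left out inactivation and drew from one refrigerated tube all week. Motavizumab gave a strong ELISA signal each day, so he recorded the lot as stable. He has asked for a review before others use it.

Replace this lot with a cold, scraped and clarified harvest that is never sonicated, and use or fix it that day. Untreated A2 loses nearly all prefusion F within three days at 4 °C, irreversibly. Motavizumab binds either conformation, so his check could not reveal this.

He should add prefusion-specific AM22, capture with an antibody blocking neither detector, and titrate against stabilized prefusion protein. Each detector's estimate is the standard concentration times the sample dilution factor at a matching, linear-range absorbance. AM22 divided by motavizumab gives the ratio for choosing harvest time, starting around 60 hours after infection.

A lasting supply needs fresh fixation for 12–24 hours at room temperature. Roughly 0.016–0.18% formaldehyde is protective, whereas much less permits decay and much more destroys binding. This guidance comes from one laboratory, so he should run a series with an untreated control and take the middle of the range preserving both ratio and total F. Dialysis into 550 mM sodium chloride, storage at −80 °C, separate inactivation testing and comparisons of fresh, aged and fixed aliquots should follow.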